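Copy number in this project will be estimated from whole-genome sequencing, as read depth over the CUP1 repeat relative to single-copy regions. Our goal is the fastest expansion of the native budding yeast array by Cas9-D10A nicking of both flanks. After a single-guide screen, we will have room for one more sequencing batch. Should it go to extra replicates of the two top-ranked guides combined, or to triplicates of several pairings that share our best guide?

The batch will go to several pairings. Extra replicates would sharpen one estimate without revealing a faster pair. However copies are counted, two strong CUP1 guides can be less than additive, and a moderate or nearly inactive partner can outperform a strong one. Because partners also differ in sequence and position, each pair needs its own measurement. We will test our best guide with the strongest opposite guide and two weaker ones in the finished strain, alongside single-guide and non-targeting controls. After three days of induction, we will divide depth-derived copy gain by generations and adopt the fastest pair.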